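An enzyme can be shaken alone without harm, yet lose activity in solution once a cellulose support is added, possibly by unfolding at its surface. Anyone who counts all the vanished activity as enzyme attached to the support overestimates loading. A separate protein measurement exposes the gap.

We tell users this because it applies to many instruments: when two processes move one reading, a control that lacks the second cannot correct for it.

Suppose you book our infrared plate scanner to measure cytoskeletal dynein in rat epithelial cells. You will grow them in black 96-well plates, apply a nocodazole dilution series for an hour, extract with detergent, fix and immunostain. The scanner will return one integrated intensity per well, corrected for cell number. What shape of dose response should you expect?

A whole-well intensity adds together everything left behind, and a sum cannot say which of its terms has changed. Microtubule binding corresponds to true enzyme loading, while retention on nuclei is the uncounted second process. Your vehicle wells, like the tube without support, cannot show what the treatment adds. Treated wells may therefore overstate microtubule-bound dynein and suggest that the cells resist the drug.

The analogy cannot tell us which term wins. In extracted human cells the gain does: tubulin declines, while dynein, dynactin, BICD2 and LIS1 climb, most likely through transfer to the nuclear envelope. We would suspect a flat or rising curve in your rat cells, though cell type and cell-cycle stage may matter.

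Add wells stained for tubulin and MAP4, which should decline with dose. Also prepare vehicle and top-dose coverslips, extracted and unextracted, and examine dynein at the nuclear rim by microscopy. Report the scanner curve as total retained dynein, and use the images to say which structure holds it.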